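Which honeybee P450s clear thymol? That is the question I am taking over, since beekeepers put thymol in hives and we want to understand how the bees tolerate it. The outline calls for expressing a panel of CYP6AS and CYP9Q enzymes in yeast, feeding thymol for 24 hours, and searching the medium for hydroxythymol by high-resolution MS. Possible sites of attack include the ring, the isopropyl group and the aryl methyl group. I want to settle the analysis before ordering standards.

The aryl methyl group is what catches my attention. Hydroxylating it would make a primary alcohol, as would attack at the end of the isopropyl group, and that product would sit with live yeast for hours. In day-long cultures, grass CYP81s acting on pinoxaden give the carboxylic acid with no detectable alcohol in the medium, presumably through further oxidation of the alcohol. Bee enzymes and thymol are a long way from that case, and I may well find hydroxythymol. If I search for nothing else, though, I could cross off an enzyme that clears thymol well.

I therefore need three mass shifts: +15.995 Da for the alcohol, +13.979 for the aldehyde and +29.974 for the acid. Thymol has no ester to allow for, so the [M-H]- targets are 165.092, 163.076 and 179.071. Ring hydroxylation gives the same mass as the alcohol, which means I need fragments or standards to assign the peaks.

Each enzyme will run beside empty-vector yeast, at a thymol dose the cells tolerate. I will sample at about 3 hours and again at 24, extracting all three ions each time. Confirmed acid that depends on the bee P450 goes down as turnover even if I never see the alcohol.

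For the blanks, I will make microsomes and repeat the full search. Cultures can miss real activity, as they do with maize CYP81A16 and nicosulfuron. Microsomes can miss it too, so anything I happen to test there first will also get a day-long feeding. Conflicting results will mean a repeat at one shared dose. An easier substrate, where I have one, will tell me only that the protein functions.

I will order acid standards along with the alcohols, add the early sample, and list no enzyme as inactive toward thymol until I have looked for both products in cells and microsomes.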